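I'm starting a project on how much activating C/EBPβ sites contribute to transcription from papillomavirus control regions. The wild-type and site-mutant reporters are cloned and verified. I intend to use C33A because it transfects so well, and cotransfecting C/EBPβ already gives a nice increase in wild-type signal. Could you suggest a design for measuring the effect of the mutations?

First establish that your cells activate transcription through those sites. The increase after cotransfection may be indirect and does not settle this. In C33A, such mutants tend to match wild type, even when they lose about three quarters of their activity in HeLa. A shortage of the coactivators BRM and BRG1 is one untested explanation. Support comes mainly from HPV18 and HPV33 reporters, and experience elsewhere is mixed, so verify the pattern with your constructs.

Begin by checking BRM and BRG1 expression, and immunoblot for the balance of activating LAP to inhibitory LIP, both forms of C/EBPβ.

Next, run C33A beside HeLa, adding primary keratinocytes if available. Put a proven activating-site mutant on every plate.

Titrate each reporter from 25 to 200 ng per well in 96-well format, holding the normalizer constant. Within each cell type, divide the mutant's area under the normalized curve by the wild type's.

Do the main experiment wherever the control mutant loses activity, and base your replication on the variability in that host.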